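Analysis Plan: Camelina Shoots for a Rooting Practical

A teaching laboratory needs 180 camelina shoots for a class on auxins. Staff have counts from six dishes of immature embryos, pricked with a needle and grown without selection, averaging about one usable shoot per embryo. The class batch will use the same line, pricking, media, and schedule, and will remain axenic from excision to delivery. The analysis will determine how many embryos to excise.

These counts arise as wounded embryos form adventitious shoots, with some variation among dishes. Such a pilot can understate yield when the later batch is also inoculated with Agrobacterium, since inoculation after pricking may stimulate regeneration. Here the class batch stays axenic and receives the same treatment as the pilot, so the pilot mean applies directly.

We will divide the required shoots by mean usable shoots per starting embryo, giving about 180 embryos. We will then add a routine margin for variation between dishes and contamination losses.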